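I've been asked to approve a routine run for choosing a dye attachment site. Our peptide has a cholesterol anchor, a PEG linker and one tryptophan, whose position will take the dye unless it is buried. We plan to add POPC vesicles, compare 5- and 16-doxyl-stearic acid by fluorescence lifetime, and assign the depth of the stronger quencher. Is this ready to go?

Absorption of light by the added probes isn't a concern, since lifetimes are insensitive to inner-filter losses.

What bothers me is that our reference points are themselves in motion. If a landmark drifts, being close to it says little about where I am. Our deep landmark, the 16-doxyl group, ranges widely and probably reaches the headgroups. An exposed tryptophan on this kind of peptide can be quenched by it while showing nothing with 5-doxyl. Our rule would then say "core", and we'd give up a good labelling site.

So it isn't ready. I'll write in that this pattern means "depth not determined", and add measurements that can decide the matter. I need acrylamide titrations at 290 nm excitation, with and without vesicles, plus an untagged control, because even nonbinding peptide can lose about a third of its quenching constant. I also need both emission spectra, to look for a blue shift and brightening. Finally, I'll test attachment with di-8-ANEPPS vesicles, reading the 455/525 nm excitation ratio at 670 nm. If the peptide binds, stays readily quenched by acrylamide and still emits near 350 nm, we keep the site.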